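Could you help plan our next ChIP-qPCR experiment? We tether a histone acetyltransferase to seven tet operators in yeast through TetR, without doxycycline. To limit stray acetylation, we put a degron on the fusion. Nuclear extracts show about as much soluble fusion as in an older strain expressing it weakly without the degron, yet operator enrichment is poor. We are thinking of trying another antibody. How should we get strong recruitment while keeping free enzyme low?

Return to the stable fusion and weak promoter before changing antibodies. Equal soluble protein need not mean equal recruitment, because destroying operator-bound TetR adds to its off-rate. The apparent Kd rises by 1 + kdeg/koff, which can be large for such a slow dissociator.

Run both strains through the same ChIP at matched free levels. Measure this ratio directly, since effects seen with LacI may differ for TetR and the degron itself could obstruct binding. Then titrate the stable fusion with several weak promoters and keep the lowest expression that brings enrichment near its plateau.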